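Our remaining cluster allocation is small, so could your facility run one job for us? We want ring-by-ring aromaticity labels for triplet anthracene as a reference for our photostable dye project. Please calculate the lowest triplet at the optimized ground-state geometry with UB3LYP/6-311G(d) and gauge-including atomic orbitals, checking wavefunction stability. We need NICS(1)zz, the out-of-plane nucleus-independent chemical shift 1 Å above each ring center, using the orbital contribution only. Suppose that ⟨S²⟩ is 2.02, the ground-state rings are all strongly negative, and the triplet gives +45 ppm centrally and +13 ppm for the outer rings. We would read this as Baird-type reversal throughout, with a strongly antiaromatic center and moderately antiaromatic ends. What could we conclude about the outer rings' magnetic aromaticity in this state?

Anthracene has 14 π electrons, so a Baird-type reversal throughout its lowest triplet should give positive NICS(1)zz values over all three rings. The supposed results fit, but the outer rings might also read +13 ppm without being antiaromatic.

A stable solution with ⟨S²⟩ of 2.02 removes concern about appreciable spin contamination. Using only the orbital contribution excludes electron-spin shifts, and the fixed geometry simply defines the result as that of the vertical triplet.

Spillover from the center is also an inadequate explanation. The outer probe lies about 2.4 Å off the axis of a current loop of radius 1.4 Å, where the field is small and of opposite sign. The σ framework typically contributes only a few ppm at this height.

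The remaining issue is the accuracy of the magnetic response. The net shift balances diatropic and paratropic contributions, and the latter grows as the gaps to magnetically accessible excited states shrink. B3LYP can underestimate those gaps and exaggerate paratropicity. For illustration, +13 ppm could comprise −25 and +38 ppm, in which case reducing the paratropic term by a third would leave about zero. The same proportional correction would leave the center clearly positive, near +22 ppm. A triplet with an antiaromatic center and nonaromatic or weakly aromatic ends could therefore yield the supposed numbers. Neither stability nor ⟨S²⟩ tests this response, and the ground state cannot calibrate it because its gaps are different.

The results would support an antiaromatic center and a substantial loss of aromaticity at the ends, but they would not establish that the outer rings reverse. The job is worth running, with +13 ppm recorded as weakly paratropic at the UB3LYP level. The outer rings' reference label should remain unassigned until a multireference shielding calculation, such as π-space CASSCF at the same geometry, corroborates the sign.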